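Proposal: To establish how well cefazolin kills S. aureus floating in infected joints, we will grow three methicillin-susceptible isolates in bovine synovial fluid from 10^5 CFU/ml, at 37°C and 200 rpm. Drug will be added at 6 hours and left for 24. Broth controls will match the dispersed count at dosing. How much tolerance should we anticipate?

Review: Unequal bacterial loads would ordinarily be my objection, but the controls are matched. What remains is that one moment in a changing culture is meant to represent a whole infection. A snapshot supports claims only about the stage it catches.

Six hours will probably catch aggregates of 5–30 µm, and you should expect substantial tolerance. Yet joints can also hold visible clumps, which take about 9 hours to form in this system. Your result could misstate how much drug those require, in a direction this design cannot reveal.

Choose dosing times by the sizes you mean to represent. Other laboratories report mixed results, including clumps within 1–2 hours, so first image each isolate before, at and after 6 hours, using your own fluid lot and vessel. Treat one set when most cells are in 5–30 µm aggregates with nothing visible, and another once clumps appear. Report killing separately for each, relative to its own load at dosing.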